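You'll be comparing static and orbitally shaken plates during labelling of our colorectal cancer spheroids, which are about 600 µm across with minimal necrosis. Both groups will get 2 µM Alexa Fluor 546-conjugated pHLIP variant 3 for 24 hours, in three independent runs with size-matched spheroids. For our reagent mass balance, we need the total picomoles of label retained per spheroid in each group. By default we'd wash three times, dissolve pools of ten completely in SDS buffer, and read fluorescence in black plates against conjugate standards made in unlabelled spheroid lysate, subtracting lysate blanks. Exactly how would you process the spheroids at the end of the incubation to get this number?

The quantity required is the label remaining in a washed spheroid, so the first consideration is whether there will be enough to measure. A 600 µm sphere occupies about 0.11 µl. If it merely matched the 2 µM bath, it would hold about 0.23 pmol, and ten dissolved in 150 µl would give 15 nM. That is comfortably measurable for Alexa Fluor 546, with room for considerably lower uptake.

The medium holds far more label than the tissue, about 200 pmol per 100 µl, but three 1 ml washes, each leaving 20 µl behind, dilute it roughly 100,000-fold. Washing can also remove label, since pHLIP insertion reverses as pH rises. However, membrane-associated peptide must both desorb and diffuse out, so brief, equally timed washes should mainly remove free and loosely held material, which is reasonably excluded from a retained amount. With minimal necrosis, the spheroids are unlikely to rupture and spill their cores. Peptide adsorbed to the incubation well is different, because SDS added there would recover it as apparent uptake. Pooling into a fresh tube avoids this.

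Complete dissolution then releases label from core and rim alike, so any difference in penetration caused by shaking cannot bias detection. SDS disperses aggregates and relieves self-quenching, while proteolysis during incubation leaves the dye countable. Standards in matched lysate account for matrix effects, and the blanks remove autofluorescence.

Little risk remains for a total measurement, so the default should go ahead. Pool ten intact spheroids, wash three times with the same brief timing in both groups, and move them to a fresh tube with the last wash. Dissolve them completely in a known volume of SDS buffer and read against the lysate standards. Multiply the blank-corrected concentration in nM by the total lysate volume in ml and divide by ten to obtain picomoles per spheroid, treating the three runs as the replicates.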